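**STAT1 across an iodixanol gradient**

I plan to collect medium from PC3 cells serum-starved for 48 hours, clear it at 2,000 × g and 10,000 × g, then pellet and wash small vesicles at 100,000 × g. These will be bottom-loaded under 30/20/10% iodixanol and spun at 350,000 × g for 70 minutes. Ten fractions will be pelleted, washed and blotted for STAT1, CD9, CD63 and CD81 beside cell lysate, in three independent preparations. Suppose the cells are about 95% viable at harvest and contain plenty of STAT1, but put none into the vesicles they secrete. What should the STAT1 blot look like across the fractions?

The lysate and the fractions differ in more than vesicle packaging. Lysate retains all soluble protein, whereas each fraction contains only material that pellets repeatedly. The fractions may also represent roughly a hundred times more cells per lane, so contamination does not cancel in the comparison and needs to be judged directly.

Dead cells, at 5%, could release appreciable STAT1. However, it is mainly a soluble protein that pellets poorly at 100,000 × g, and washing removes most carryover. Surviving aggregates are denser than the gradient and start at the bottom, so they should remain there. Any free protein is depleted again when the fractions are pelleted.

Endoplasmic reticulum fragments are a fairer concern, because they can survive clearing and float near small vesicles. To produce a convincing false peak, though, they would have to carry substantial STAT1. It is not a resident of that membrane or its lumen, and cytosol released from ruptured cells is enormously diluted in the medium. Debris could therefore contribute detectable calnexin while carrying very little STAT1. Cytosol trapped in small apoptotic vesicles should also be minor at this viability after the 10,000 × g spin.

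The blot should show strong STAT1 in the lysate, at about 91 and 84 kDa, and essentially none in the light fractions where CD9, CD63 and CD81 peak, typically around the 10/20% boundary. The densest fractions should be blank or show a faint band. A long exposure might reveal traces elsewhere, but a clear STAT1 peak tracking the tetraspanins is not expected.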